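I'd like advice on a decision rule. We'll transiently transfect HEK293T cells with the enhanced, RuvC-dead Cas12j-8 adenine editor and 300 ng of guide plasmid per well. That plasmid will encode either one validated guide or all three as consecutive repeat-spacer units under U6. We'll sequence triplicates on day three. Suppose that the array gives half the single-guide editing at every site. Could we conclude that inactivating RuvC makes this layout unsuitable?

You would be explaining a shortfall in cells by a defect established with purified molecules. A ready biochemical explanation is persuasive even when the defect isn't limiting in cells, and it tends to end the search for other differences between samples.

Here the ready explanation is that Cas12j needs RuvC to process arrays in vitro. The other difference is that three guides must share an editor that a single guide has to itself. Blaming processing could send you off to clone tRNAs while leaving the real limitation untouched.

Inactivating RuvC doesn't in itself rule out your layout. With this editor in HEK293T cells, three-spacer arrays separated only by repeats perform roughly like single guides, and efficient editing reportedly remains without a 3′ HDV ribozyme. The mechanism is unresolved and few spacer sets have been examined, so yours could differ, but your comparison wouldn't show why.

Add wells receiving 100 ng of each single-guide plasmid, with editor DNA unchanged. At each site, divide array editing by mixture editing at the same base. If they agree within replicate variation, keep the bare array, and suspect guide dose or competition if both trail the singles. If only the array is low, try another spacer order, a terminal repeat or a 3′ ribozyme. None is a demonstrated fix, but try them before internal processing elements.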